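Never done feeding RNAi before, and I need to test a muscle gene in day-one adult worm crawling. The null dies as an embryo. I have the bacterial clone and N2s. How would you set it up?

Start feeding with synchronised L1s and score those same animals as adults, which bypasses the embryonic requirement. N2 body wall muscle generally responds well.

Sequence the insert, then grow the clone (presumably in HT115) overnight at 37°C in LB with 100 µg/ml ampicillin. Seed NGM plates containing 1 mM IPTG and 25 µg/ml carbenicillin, and leave them for a day or two at room temperature in the dark. Use freshly poured plates, since old IPTG weakens knockdown. Prepare empty vector as your negative control and unc-22, which causes twitching, as your positive.

Bleach gravid adults, hatch the eggs overnight in M9, and put about 50 L1s on each of three plates per condition at 20°C. About two days later, move L4s to fresh RNAi plates and assay 24 hours afterwards, so slow development doesn't masquerade as poor movement. Let worms settle for a few minutes on matched assay plates, then film a minute of crawling for speed or body bends. Score 20 to 30 per condition, blinded, on three separate days.

If larvae arrest, dilute the clone with empty vector bacteria or start at L3. If unc-22 works but yours does nothing, check knockdown by qPCR and try the more sensitive rrf-3 strain. Thrashing in M9 can also reveal defects that crawling misses.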